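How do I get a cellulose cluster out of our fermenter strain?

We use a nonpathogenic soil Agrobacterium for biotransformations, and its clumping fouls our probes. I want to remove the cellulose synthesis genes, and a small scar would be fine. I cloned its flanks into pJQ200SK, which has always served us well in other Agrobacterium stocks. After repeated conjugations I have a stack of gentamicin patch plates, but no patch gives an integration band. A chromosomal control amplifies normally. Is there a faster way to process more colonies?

Best answer: Spend that effort on a new donor. Your vector cannot replicate in Agrobacterium, so it must recombine before it disappears. Some strains yield no such crossovers, leaving nothing for faster screening or better counterselection to recover. A plasmid that persists should offer many more opportunities.

Clone roughly 1 kb of each flank into a borderless pVS1 vector. Between the flanks, insert spectinomycin resistance and sfGFP, bracketed by FRT sites facing the same way. Put sacB, eforRed and a second resistance gene outside them. The colors matter because free plasmid also confers resistance.

Check that spectinomycin stops the parent, electroporate, and select. Grow about eight transformants separately overnight in liquid with no antibiotic, since going straight to sucrose can give poor plasmid loss. Spread on M9 containing spectinomycin and 10% sucrose. Reject red colonies and restreak those that are only green. Confirm the swap by PCR from beyond both flanks, remove the cassette with an unstable Flp plasmid, cure that plasmid, and sequence.

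This design has little track record, so pilot it to learn your own yield.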